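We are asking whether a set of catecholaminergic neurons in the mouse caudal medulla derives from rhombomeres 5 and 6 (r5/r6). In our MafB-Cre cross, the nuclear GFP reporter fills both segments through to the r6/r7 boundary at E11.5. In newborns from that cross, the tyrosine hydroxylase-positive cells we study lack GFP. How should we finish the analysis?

The usual approach is to read unlabeled neurons as born elsewhere, which fails when the driver skips part of its supposed territory. That happens with TgHoxa3-Cre, which leaves caudal r6 unrecombined. You used MafB-Cre and have seen label through the end of r6 with your own reporter, so the ordinary reading holds.

For each pup, count cells positive for both GFP and tyrosine hydroxylase throughout the group, and divide by all its tyrosine hydroxylase-positive cells. If that fraction stays near zero, report that it supports an origin outside r5/r6, and show the embryonic domain alongside it.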